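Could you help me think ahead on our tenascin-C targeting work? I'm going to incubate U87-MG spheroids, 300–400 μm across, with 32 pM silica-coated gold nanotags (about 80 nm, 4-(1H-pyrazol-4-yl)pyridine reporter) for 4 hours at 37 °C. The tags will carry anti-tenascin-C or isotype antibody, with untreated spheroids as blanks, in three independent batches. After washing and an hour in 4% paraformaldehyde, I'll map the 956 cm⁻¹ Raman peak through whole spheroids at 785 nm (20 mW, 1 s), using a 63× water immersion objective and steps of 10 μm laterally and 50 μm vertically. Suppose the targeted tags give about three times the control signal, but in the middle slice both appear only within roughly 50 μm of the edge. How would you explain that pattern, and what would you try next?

At 32 pM there are about 2 × 10¹⁰ tags per millilitre, so a few spheroids are unlikely to exhaust the supply. An 80 nm particle diffuses at roughly 8 μm²/s in medium, covering about 500 μm in four hours. A 50 μm rim implies roughly hundredfold slower transport, which is reasonable when intercellular gaps are comparable to the particle and cells take up tags along the way.

Tenascin-C could capture targeted tags before they travel inward. If that set the depth, however, the isotype tags should reach farther. Their similar rim points to a shared physical restriction.

Light loss could also create a ring. In a 350 μm spheroid, the centre of the middle slice lies beneath 175 μm of tissue, while a point 50 μm from its edge already lies beneath about 120 μm. Assuming a rough attenuation length of 100 μm, the extra return path costs about threefold in signal. That could hide a weak core signal, but would hardly erase uniform labelling if the inner rim is well above background. The 50 μm vertical steps add little detail, so rim width should come from the lateral profile.

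The likeliest explanation is that targeting increases retention about threefold, while particle size confines most tags to the outer few cell layers. The next step is to map equatorial cryosections, which removes the unequal light path, and stain them for tenascin-C to confirm that the core contains target. Smaller tags, calibrated for their lower brightness, and a 4 versus 24 hour comparison would then show whether penetration can be improved.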